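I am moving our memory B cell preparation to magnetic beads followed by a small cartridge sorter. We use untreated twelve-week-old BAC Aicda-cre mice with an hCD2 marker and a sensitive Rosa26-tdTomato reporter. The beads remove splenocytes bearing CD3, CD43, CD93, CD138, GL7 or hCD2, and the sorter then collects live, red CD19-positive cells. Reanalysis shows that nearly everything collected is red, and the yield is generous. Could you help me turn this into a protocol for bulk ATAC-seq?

Your reanalysis shows that the sorter collects red cells well, but most of those cells could be naive. Low Aicda expression in developing B cells can trip the reporter permanently while hCD2 stays undetectable. The CD93 beads catch cells that are immature today and let through all those that have already matured. Bulk chromatin profiles would then largely reflect these descendants. I would proceed this way.

1. Save an aliquot from each spleen before adding beads, because depletion removes the cells you need as a reference. On an analyzer, record the tomato-positive proportion of T2 cells (B220⁺CD93⁺CD23⁺ and IgM-high) and call it b. Record the proportion in mature non-germinal-center B cells and call it f.
2. Calculate b/f. If labeling has been steady and does not affect survival, this approximates how much of your red population development explains. Similar values of b and f mean that it could explain nearly all. Controls lacking Cre will look clean either way.
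3. Keep your depletion, confirm that it worked, and use live, single CD19⁺B220⁺CD38⁺ tomato-positive cells as a parent population.
4. Put IgM and IgD in one spare channel and collect cells negative for both. Verify IgG or IgA on an aliquot. This extra requirement is the most important change to your sort.
5. For unswitched memory, run a separate sort that excludes CD21-high, CD23-low marginal zone cells and takes IgM⁺ cells displaying CD73, CD80 or PD-L2. Note in your methods that memory without these markers is sacrificed.
6. Expect a much smaller yield, and make it up by pooling animals.
7. Before making libraries, compare the share of mutated JH4 intron sequences against unlabeled naive and germinal center cells from undepleted material. This tests enrichment, though it cannot give a purity figure.

Results elsewhere have been inconsistent, so redo the first two steps whenever the driver, reporter or age changes.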